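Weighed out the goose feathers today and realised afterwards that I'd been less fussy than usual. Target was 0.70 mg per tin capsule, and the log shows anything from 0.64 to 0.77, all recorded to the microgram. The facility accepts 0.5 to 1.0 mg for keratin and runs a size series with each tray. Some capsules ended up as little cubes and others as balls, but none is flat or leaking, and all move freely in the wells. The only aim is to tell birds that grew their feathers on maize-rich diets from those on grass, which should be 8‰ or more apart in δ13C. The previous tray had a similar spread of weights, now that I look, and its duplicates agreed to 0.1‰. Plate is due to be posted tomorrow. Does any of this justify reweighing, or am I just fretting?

I'm just fretting, and the plate can go tomorrow as it is.

- Every capsule is comfortably inside the facility's 0.5 to 1.0 mg range. The 0.70 mg target was only something to aim at, and the recorded weights are what they'll use to calculate percent carbon and nitrogen.
- Any effect of sample size on δ13C will be small over 0.64 to 0.77 mg, and the size series is there to correct it.
- Cubes and balls combust equally well. Flat, leaking or snagging capsules are the ones that cause trouble, and I have none.
- The last tray had a similar spread and its duplicates agreed to 0.1‰, about an eightieth of the difference I'm looking for. A bird that falls between the groups will be telling me about its diet.

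Reweighing would only use up feather and add chances for a mix-up.

All that's left is packing. I'll check the well positions against the sample sheet, cover the wells with a flat sheet of Parafilm or clean card, and tape the lid down firmly, keeping adhesive away from the capsules. A gentle turn upside down over a clean tray will show whether anything can slip between wells. Then it goes in a padded box, with the actual weights enclosed and a copy emailed.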